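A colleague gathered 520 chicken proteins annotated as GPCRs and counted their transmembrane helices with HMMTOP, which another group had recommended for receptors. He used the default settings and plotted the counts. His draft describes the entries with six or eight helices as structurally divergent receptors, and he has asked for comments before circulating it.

These counts come from applying one model to many similar sequences, so a single weakness can manufacture a whole class of apparently divergent receptors. The recommendation does not settle this. Labs disagree about HMMTOP, which can lead or trail TMHMM on different GPCR sets for unexplained reasons. General scores, profiles and the famous fold offer little assurance either.

His priority should be to test several algorithms, in his own pipeline, on well-characterized receptors from each large subfamily. Beforehand, he should check for nonmembers and remove transit and signal peptides, constraining signal-cleaved N-termini to be non-cytosolic.

Curated counts would suffice for the plot, although many are predictions. Claiming divergence calls for a consensus, in which each label's fraction of the weighted vote at each residue constrains a topology hidden Markov model. Predictors carry their per-protein accuracy, between 0 and 1. Experimental topologies carry about 20, provided the homolog exceeds 40% identity and 80% of query length with all helices aligned. He should inspect surviving exceptions and doubtful calls individually.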